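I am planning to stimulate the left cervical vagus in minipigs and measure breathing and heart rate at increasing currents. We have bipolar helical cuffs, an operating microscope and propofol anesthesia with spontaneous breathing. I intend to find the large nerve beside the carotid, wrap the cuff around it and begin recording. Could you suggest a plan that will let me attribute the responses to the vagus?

Check what that nerve includes. In the left neck of rhesus macaques, the sympathetic trunk usually accompanies the vagus and sometimes merges with it. Limited evidence suggests that cuffing both can raise heart rate. With the trunk excluded, 30-second trains under propofol slow macaque breathing from about 1 mA, with little cardiac change. These findings aren't established for pigs, so find your own threshold. Trace the trunk and separate it before cuffing, opening the shared sheath only if the nerves are merged. If heart rate rises, look for enclosed sympathetic tissue, reseat and retest.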